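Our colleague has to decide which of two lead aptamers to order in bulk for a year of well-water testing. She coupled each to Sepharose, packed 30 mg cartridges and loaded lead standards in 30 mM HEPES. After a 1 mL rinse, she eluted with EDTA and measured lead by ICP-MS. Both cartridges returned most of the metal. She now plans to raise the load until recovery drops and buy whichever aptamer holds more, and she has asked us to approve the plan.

The purchase should wait, because capacity measured in this buffer includes lead held by the DNA backbone and the support. In dilute HEPES, even unrelated DNA retains lead, and cadmium and cobalt separate poorly from it. The winning cartridge could simply have more background binding.

She should first switch to magnesium chloride alone. It suppresses that background, probably by occupying nonspecific sites, although the mechanism is unproven.

1. Pack a matching poly-T cartridge to run beside the candidates. A scrambled guanine-rich aptamer is a poor control because it still has neighbouring guanines.
2. Make 5 mM MgCl₂ (1.02 g/L of the hexahydrate) at pH 6.0. Keep the conditioning, sample and wash solutions at 4 °C, and condition each cartridge with 5 mL.
3. Load 1 mL of this medium containing 30 ng each of lead, cadmium, cobalt, nickel and zinc. Check the pH after spiking, since nothing buffers the acid in the standards.
4. Wash with 5 mL of the medium. Her 1 mL rinse would distinguish aptamer from control less well.
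5. Elute at room temperature with three 250 µL portions of 1 mM EDTA at pH 6.0, pausing seven minutes with each because lead comes off slowly.
6. Measure all five metals in the flow-through, wash and eluate. Percentage recovery is 100 × concentration × fraction volume / mass loaded.

A working aptamer should return about 80% of the lead and under 15% of each other metal, while poly-T should return about a tenth of the lead. If the control holds much more, she should extend the wash or revisit the medium.

Only then should she increase the load and rank the candidates, expecting usable capacities of roughly 250–600 ng. Before ordering, she should also consider copper in the wells, since it will elute with lead. Any plan to work without cooling needs a comparison of all fractions at both temperatures.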